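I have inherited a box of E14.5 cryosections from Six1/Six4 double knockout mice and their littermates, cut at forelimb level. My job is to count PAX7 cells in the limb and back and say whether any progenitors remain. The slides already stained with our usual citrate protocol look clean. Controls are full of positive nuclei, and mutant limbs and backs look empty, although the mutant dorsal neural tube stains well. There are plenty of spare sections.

These two empty regions need different treatment. Losing Six1 and Six4 eliminates limb muscle, so I expect nothing there. Residual back muscle, however, could hold progenitors with reduced PAX7, since its upstream regulators are gone. Neither a bright neural tube nor a bright littermate shows that I could see those cells.

I will locate that muscle with myosin and use neighboring sections to test sensitivity. What I most want to try is acetone for 10 minutes at −20°C, followed by a 10-minute air-dry before blocking. It can bring out weak PAX7, although the evidence is slim and I don't know whether it should replace citrate. So I will run each alone and both together, with no-primary controls, and judge them on specific nuclear staining in the mutant.

Then I will redo both genotypes with the best treatment, divide counts by muscle area and tabulate intensity separately. MYOD and myogenin will help show whether cells have differentiated. Until I can detect mutant progenitors at some site or stage, my zeros mean only "not detected under these conditions."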